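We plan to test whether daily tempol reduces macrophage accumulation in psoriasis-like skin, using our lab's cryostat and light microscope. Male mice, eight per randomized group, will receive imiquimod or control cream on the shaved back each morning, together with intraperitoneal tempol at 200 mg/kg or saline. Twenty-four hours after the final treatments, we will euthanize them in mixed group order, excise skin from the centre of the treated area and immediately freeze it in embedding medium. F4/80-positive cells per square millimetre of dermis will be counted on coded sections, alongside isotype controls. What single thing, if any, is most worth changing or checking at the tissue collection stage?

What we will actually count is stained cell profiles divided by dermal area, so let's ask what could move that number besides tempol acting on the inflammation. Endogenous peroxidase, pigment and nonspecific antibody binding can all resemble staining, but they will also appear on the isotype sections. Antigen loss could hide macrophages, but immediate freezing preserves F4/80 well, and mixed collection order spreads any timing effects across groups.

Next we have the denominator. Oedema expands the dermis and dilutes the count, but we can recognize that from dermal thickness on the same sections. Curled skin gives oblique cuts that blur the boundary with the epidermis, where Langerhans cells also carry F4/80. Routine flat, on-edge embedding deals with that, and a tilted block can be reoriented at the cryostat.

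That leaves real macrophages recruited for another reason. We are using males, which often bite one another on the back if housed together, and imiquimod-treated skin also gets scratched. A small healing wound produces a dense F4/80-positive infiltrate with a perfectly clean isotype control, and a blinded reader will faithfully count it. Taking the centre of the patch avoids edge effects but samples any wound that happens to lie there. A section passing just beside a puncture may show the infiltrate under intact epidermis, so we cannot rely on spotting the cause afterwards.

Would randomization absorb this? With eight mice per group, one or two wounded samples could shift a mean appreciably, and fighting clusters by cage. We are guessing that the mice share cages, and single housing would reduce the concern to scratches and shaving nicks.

But does anything in the plan suggest that wounds will occur and go unnoticed? These backs are shaved and handled every morning, so fighting would come to light through ordinary husbandry well before collection. Scratching provoked by imiquimod is part of the disease being treated, and steering around it could remove part of a real effect. A fixed central site keeps that choice out of our hands, which is a good reason to retain it.

The last question is timing. Tempol is short-lived, so could its effect have vanished a day after the final dose? That would matter if we were measuring a fleeting chemical signal. We are counting cells that accumulate and persist over days, so their density reflects the whole course of treatment. Twenty-four hours is also just the normal interval between doses, and it is the same for every group.

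Nothing at the collection stage needs changing. We should take the central skin at twenty-four hours, in mixed group order, and freeze it immediately as planned.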